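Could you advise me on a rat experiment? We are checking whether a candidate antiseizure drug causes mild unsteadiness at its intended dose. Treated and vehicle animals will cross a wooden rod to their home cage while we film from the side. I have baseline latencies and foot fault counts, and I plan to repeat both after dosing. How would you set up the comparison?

Score each crossing as walked, crawled or failed, blind to treatment, before examining latency or faults. An unsteady animal may pull itself along on its belly at ordinary speed, possibly with few slips. Calculate each rat's walked fraction of all attempts, counting falls, jumps and rescues as failures. Compare that fraction, latency and faults on several rat-sized rods, since only the middle sizes or the thinnest may reveal an effect. This advice rests on mouse evidence that varies between labs, so check whether your rats' crawls take longer than walks on the same rod.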